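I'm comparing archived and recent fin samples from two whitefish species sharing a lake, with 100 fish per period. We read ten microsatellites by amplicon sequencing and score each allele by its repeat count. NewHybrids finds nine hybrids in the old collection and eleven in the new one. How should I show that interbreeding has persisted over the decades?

Ordinarily you would compare the two proportions, but both could consist entirely of errors. Sequenced repeat counts still coincide between species, and ten loci can make NewHybrids flag around one pure fish in ten. That rate is poorly pinned down, so simulate parentals and crosses from pure references under your settings. Each period's count should exceed, beyond uncertainty, 100 times the fraction of parentals miscalled. Check that individual calls persist in Structure with K = 2 and with collections pooled and separated. Ideally, verify them with thousands of SNPs before claiming interbreeding in either period.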